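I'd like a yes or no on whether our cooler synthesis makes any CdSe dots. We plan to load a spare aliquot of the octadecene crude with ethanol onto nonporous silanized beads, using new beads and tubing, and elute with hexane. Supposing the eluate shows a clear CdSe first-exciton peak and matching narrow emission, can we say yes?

Carryover would be the usual objection, but your beads and tubing are new. What catches my eye is a loading solvent that takes up some of the liquid carrying the particles. Where a bed retains particles in a wetting film, thinning that film lets them through. Ethanol does this to dot-bearing octadecene, and the precipitated dots don't stick unaided. That is why preparative runs load and wash with immiscible methanol, saving ethanol for a brief last wash.

You may well lose dots, then. However, you're asking only whether any exist, and losing some cannot create an exciton peak. The spectrum you describe would mean yes, whatever fraction escaped. Run the aliquot with ethanol as planned and record both spectra.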